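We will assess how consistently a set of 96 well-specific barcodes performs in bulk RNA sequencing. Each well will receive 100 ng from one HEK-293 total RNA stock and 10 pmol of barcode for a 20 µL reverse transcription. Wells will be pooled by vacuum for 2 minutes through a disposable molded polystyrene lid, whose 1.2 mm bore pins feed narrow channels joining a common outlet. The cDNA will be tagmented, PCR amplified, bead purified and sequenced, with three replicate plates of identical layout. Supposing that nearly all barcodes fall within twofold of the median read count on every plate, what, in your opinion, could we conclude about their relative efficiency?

Let's put the amounts side by side. Our 100 ng of RNA holds roughly 1–5 ng of mRNA, or a few femtomoles, against 10 pmol of primer. That is an excess of at least about a thousandfold, so primer won't run out. It could hide modest differences in primer concentration, but those would be equally harmless in routine use.

Next we consider pooling, because identical layouts tie each barcode to one position under the lid. Could drainage masquerade as efficiency? We are moving only 1.92 mL in two minutes, and each 20 µL should clear in seconds. Emptied wells will admit air and weaken suction, but we have ample time in hand. If wells retain roughly 1–3 µL, recovery ranges from 85% to 95%, about 1.1-fold. To conceal a poor barcode, recovery would have to vary severalfold and happen to favour that barcode, which is unlikely.

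We can therefore conclude that nearly all barcodes perform within about twofold of the median under these conditions, which is adequate for pooled sequencing with depth normalisation. The spread includes handling, so we shouldn't finely rank them, and we should move any consistent outlier to another well before blaming its sequence.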